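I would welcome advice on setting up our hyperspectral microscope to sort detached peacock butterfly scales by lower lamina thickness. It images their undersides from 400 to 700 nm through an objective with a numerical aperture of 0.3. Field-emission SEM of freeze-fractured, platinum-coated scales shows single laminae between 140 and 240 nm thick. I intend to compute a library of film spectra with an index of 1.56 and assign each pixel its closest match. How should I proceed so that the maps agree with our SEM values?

Calibrate the library against scales measured on both instruments before assigning any pixels. Real laminae tend to show peaks and troughs 40–80 nm to the red of those computed from cross-sections, so your maps could read 20–25 nm too thick despite convincing matches.

Choose scales spanning your thickness range and image them uncoated. Then fracture them and measure the laminae edge-on, taking at least twelve readings across three scales per sample. Treat cover and ground scales separately.

Build the library with your illumination cone included. For each sample, subtract SEM thickness from the best-matching library thickness. Average those differences, check the correction on specimens excluded from that average, and subtract it throughout your maps.

Better alignment will not remove the discrepancy, because a 5° tilt conceals only about 1 nm. Deducting the platinum actually enlarges it.

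Experience elsewhere is mixed, and these figures come mainly from one setup, so use the offset you find, even if it is near zero. Investigate erratic differences or mismatched spectral shapes, and leave pixels without clear features unassigned.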